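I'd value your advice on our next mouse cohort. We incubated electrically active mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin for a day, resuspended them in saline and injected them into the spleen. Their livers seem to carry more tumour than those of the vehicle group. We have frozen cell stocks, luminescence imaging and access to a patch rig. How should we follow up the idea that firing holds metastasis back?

Liver burden in an experiment like this accumulates over weeks, all of them after the blocker has gone. It reflects how cells behave on release from silence. Cells that have compensated for a block can become hyperactive, so your larger tumours may mean that firing drives metastasis. To decide, you need to suppress activity while the tumours grow.

1. Begin with colony assays using vehicle, 1 µM tetrodotoxin throughout, and 24 hours of toxin followed by washout. Expect continuous exposure to lower counts and washout to raise them. A quick viability test may show neither. Non-excitable cells should be indifferent to both.
2. Collect lysates for phospho-CREB before exposure, during it and at several intervals afterwards. Use your rig after washout too, because excess firing has so far been deduced from signalling and growth. Neither prompt injection nor a recovery period can be trusted to avoid it.
3. Introduce PSAM4-GlyR, a ligand-gated chloride channel, together with luciferase. This replaces tetrodotoxin, which mice cannot tolerate at silencing doses.
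4. Patch the cells to establish that the ligand uPSEM817 stops their spikes, as this depends on the chloride gradient. Record after withdrawing it as well.
5. Use four groups: channel with ligand, channel with vehicle, no channel with ligand, and no channel with vehicle.
6. Give 0.3 mg/kg intraperitoneally on five days each week, with shorter breaks if withdrawal produced an overshoot. Begin three days after intrasplenic injection for outgrowth. For seeding, inhibition must be in place from injection onward.
7. Follow luminescence and survival to humane endpoints. Support for this regimen is limited, so size the main cohort from a pilot.

Reduced burden only in ligand-treated tumours carrying the channel would show that firing promotes their growth. Your first cohort would then be best read as probable stimulation.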